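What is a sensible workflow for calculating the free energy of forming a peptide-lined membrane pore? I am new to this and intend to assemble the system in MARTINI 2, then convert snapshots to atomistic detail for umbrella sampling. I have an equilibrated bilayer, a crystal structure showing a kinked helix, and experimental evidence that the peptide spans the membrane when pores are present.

Your most consequential choice comes before any simulation: declare the peptide helical from end to end. MARTINI 2 fixes secondary structure, so it should represent the pore-bound state. Encoding the kink as a turn looks faithful, but lets peptides fold into long-lived U shapes. Short atomistic runs inherit them and can overestimate the cost by tens of kJ/mol while appearing converged. Reserve hinges for peptides known to bend sharply inside pores.

Next, open a defect beneath surface-bound peptides by restraining the smoothed fraction of transmembrane cylinder slices occupied by water or phosphates. Allow 5 µs at 0.7 for lining, then step toward 1 by about 0.1 every 500 ns. Space windows by 0.05 up to 0.7 and by 0.025 afterward, relaxing each for 500 ns. Backmap, sample for about 50 ns, and apply weighted histogram analysis after omitting the initial 10 ns. Prepare three replicas plus a peptide-free bilayer.

The evidence is limited and other researchers' outcomes vary. Check your own case by counting spanning and folded peptides at both resolutions and, if possible, running a hinged version separately.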